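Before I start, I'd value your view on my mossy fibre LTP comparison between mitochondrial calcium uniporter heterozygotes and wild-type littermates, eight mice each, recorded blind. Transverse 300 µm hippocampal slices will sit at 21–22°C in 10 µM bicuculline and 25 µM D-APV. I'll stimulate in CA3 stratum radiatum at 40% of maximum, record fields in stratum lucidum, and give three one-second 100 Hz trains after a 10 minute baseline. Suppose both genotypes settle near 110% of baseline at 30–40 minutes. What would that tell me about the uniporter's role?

Mossy fibres run from the dentate gyrus through the hilus into stratum lucidum, while stratum radiatum carries mainly associational/commissural axons. So an electrode in radiatum will preferentially recruit those recurrent inputs, and recording in lucidum won't exclude them, because their fields spread there too.

Would that be enough to change the interpretation? I think so. Associational/commissural LTP depends on NMDA receptors, so your D-APV will block it while leaving the underlying AMPA response in your baseline. Bicuculline also makes polysynaptic recruitment easier. Mossy fibre LTP commonly reaches roughly 150% or more, but if those synapses supplied only a fifth of your field, that would read as 110%. Halving their potentiation would give 105%, a difference easily lost with eight mice per group. Sharing the contamination doesn't rescue the comparison, because it shrinks any genotype effect.

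So 110% in both would tell you very little about the uniporter. You might simply have recorded mostly the wrong synapses.

I'd move the stimulating electrode to the granule cell layer or adjacent hilus, use weak stimuli, and look for strong paired-pulse and 1 Hz frequency facilitation. Then finish each recording with about 1 µM DCG-IV, accepting only slices that meet a preset threshold, such as 80% suppression. Establish robust wild-type LTP that way first. If the genotypes then match, you could say that one copy of the gene suffices under these conditions.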